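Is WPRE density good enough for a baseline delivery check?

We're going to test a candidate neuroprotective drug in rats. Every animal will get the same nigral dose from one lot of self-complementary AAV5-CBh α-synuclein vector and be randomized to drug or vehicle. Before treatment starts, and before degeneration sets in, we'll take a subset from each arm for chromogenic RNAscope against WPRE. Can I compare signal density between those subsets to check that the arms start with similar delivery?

Best answer: Both arms get the same construct from the same lot, and that makes your comparison a fair one.

Density can mislead when the vectors differ. In rat midbrain at six weeks, a null AAV5-CBh vector with a constitutive transport element stains more weakly for WPRE than its α-synuclein counterpart, even when 1.5 times as much is injected. That gap has no confirmed explanation, so someone using that pair needs matched titers, anatomical spread and tissue vector DNA before calling the null underdosed.

Your animals all make the same transcript from a preparation of the same potency. You're also sampling before either the drug or neuron loss could alter the signal. The ordinary procedure will do:

1. Choose the subsets at random, balancing surgery days and surgeons across arms, and collect them at the same interval after injection.
2. Fix and section all brains alike, and select matching levels through the nigra.
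3. Stain both arms together, with positive and negative control probes and the same development time.
4. Image with fixed settings. Have someone blind to allocation outline the nigra and apply one threshold throughout, checking that the stain isn't saturated.
5. Divide the WPRE-positive area by the outlined area, then average the sections to get one value per rat. Record missed injections under a rule written beforehand.
6. Report the difference between arms with its confidence interval, and compare it with the largest imbalance you would accept. A small subset will only reveal fairly large differences.

You don't need to add a tissue DNA experiment to interpret this. If one arm reads clearly lower and the staining controls are sound, look into the injections. If the densities are comparable, accept that as your baseline delivery check and start treatment.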